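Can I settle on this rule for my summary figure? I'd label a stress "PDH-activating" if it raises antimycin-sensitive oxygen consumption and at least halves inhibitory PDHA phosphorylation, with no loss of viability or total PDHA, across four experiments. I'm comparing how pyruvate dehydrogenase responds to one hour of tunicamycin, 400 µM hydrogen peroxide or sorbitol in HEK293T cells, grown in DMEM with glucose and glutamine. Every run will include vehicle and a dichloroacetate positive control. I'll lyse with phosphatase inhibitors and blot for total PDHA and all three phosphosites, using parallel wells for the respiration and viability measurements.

Loss of PDHA phosphorylation shows that one brake on the complex has been released. Flux still depends on pyruvate supply, cofactors and functioning E2 and E3 subunits. Antimycin-sensitive oxygen consumption, meanwhile, reports electron flow through complex III from any fuel. Because the medium contains glutamine, respiration can rise without any additional pyruvate passing through PDH.

The question is whether both criteria could plausibly be met together without activation, and with these stresses they could. Peroxide can inhibit PDH kinases by oxidation, lowering phosphorylation, while also modifying the lipoyl groups that the complex needs for catalysis, though results differ between labs on whether PDH activity falls as a result. Increased ATP demand or proton leak could then raise respiration supported by glutamine. Osmotic stress could likewise alter energy demand and pyruvate supply separately. These are risks rather than predictions, but the rule would score such cells exactly as it scores true activation.

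The existing controls address different problems. Total PDHA excludes protein loss as the reason for a weaker phosphosignal, phosphatase inhibitors protect against changes after lysis, and covering all three sites avoids overlooking one that remains inhibitory. Viability excludes overt killing. Dichloroacetate shows that the assays respond to real activation, but cannot show that only activation produces that response. Four experiments would reproduce a systematic ambiguity just as faithfully as a real effect.

What is missing is a measurement of carbon passing through the enzyme. A short pulse of uniformly labeled carbon-13 glucose at the end of the hour, sampled before labeling plateaus, would provide it. The useful comparison is M+2 acetyl-CoA and citrate labeling relative to M+3 pyruvate, which accounts for altered labeling of the precursor. Pool sizes from the same samples belong in that calculation, since peroxide can inhibit aconitase and make citrate accumulate.

Add this tracing in parallel wells, including vehicle and dichloroacetate, before fixing the labels. Call a stress "PDH-activating" if it meets the present rule and increases pyruvate-derived acetyl production. If tracing shows no increase, describe it as reducing PDHA phosphorylation and raising respiration.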